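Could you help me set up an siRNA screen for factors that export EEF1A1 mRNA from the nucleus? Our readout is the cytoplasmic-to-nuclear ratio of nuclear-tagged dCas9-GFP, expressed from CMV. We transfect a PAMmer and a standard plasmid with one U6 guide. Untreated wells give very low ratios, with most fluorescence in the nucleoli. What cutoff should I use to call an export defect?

Hold off on a cutoff, because your untreated cells already resemble an export block. Those nucleoli suggest that dCas9 far outnumbers its guide, leaving little signal for any knockdown to reduce. Rebuild the plasmid with three to six copies of the entire cassette, including U6 promoter, spacer, scaffold and terminator, and keep using the PAMmer. If you can, make dCas9 doxycycline-inducible and choose a dose that leaves the cytoplasm dark without guide. Start screening once untreated ratios clearly exceed those from a non-targeting plasmid with equally many cassettes.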